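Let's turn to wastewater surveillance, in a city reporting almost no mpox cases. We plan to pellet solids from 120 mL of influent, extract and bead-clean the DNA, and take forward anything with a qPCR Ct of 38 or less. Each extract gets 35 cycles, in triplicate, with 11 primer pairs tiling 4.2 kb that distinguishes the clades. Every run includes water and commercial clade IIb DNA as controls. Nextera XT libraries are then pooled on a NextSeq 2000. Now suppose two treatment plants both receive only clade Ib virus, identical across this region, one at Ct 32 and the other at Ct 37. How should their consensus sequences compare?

We start with the amount of template. Five cycles correspond to roughly a 32-fold difference, and Ct 37 usually means only a few copies per reaction, so we might have around a hundred at Ct 32. The stronger extract should amplify across all or nearly all 11 tiles. In the weaker one, some reactions will receive no intact copy of a given tile. Triplicates will recover some of these, but deeper sequencing cannot restore a tile that never amplified. An early polymerase error can also dominate a reaction, so we call bases supported across replicates and mask poorly covered positions.

With so little template, could we end up sequencing our positive control? It would have to enter the sample reactions and rival their own DNA, which is conceivable at Ct 37. However, our control is clade IIb, and this region was chosen to distinguish the clades. Carryover would show itself as IIb alleles, and widespread contamination would also appear in the water. It cannot create a false Ib sequence, and nothing here suggests that it has occurred.

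Low abundance thus affects how much of the sequence we recover, while the underlying sequence is the same. We expect the two consensuses to match wherever both are reliably covered and to identify clade Ib, with a complete or nearly complete sequence at Ct 32 and probably some gaps at Ct 37.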